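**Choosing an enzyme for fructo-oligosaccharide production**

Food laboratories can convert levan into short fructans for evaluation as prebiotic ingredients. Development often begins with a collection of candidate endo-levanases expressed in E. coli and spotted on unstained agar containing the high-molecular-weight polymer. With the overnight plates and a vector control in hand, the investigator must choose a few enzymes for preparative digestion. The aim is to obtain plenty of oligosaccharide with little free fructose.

Halos develop where enzyme spreads into the gel and fragments the polymer. Partial breakdown can raise turbidity, and transparency probably follows only with further digestion. Selecting solely for clearing may therefore exclude clones already making the desired products.

Retain both halo types. Melt plugs from halos, faraway agar and the control, and compare them by thin-layer chromatography against fructose, 1-kestose and nystose. A halo-specific ladder supports endo-cleavage, whereas fructose alone suggests exo-cleavage. Since the visual pattern is not known to be general, make the final choice from liquid digestion time courses.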